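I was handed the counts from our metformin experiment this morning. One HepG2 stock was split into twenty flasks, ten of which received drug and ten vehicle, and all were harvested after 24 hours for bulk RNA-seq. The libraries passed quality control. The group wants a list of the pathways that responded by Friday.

Ten per group tempts me to run gene-set enrichment analysis (GSEA) with shuffled labels. But sister flasks may barely differ, so signal-to-noise scores can grow with read count. Shuffling erases the extremes, letting a few abundant, changed genes make an ordinary set look enriched.

First I'll estimate dispersions in edgeR, where 0.01 or less is worrying. Then I'll boxplot scores from normalized counts in 1,000-gene bins ordered by abundance. If the spread keeps widening, I'll use unweighted preranked GSEA with gene-set permutation. That ignores gene correlation, so I'll confirm key hits with camera.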